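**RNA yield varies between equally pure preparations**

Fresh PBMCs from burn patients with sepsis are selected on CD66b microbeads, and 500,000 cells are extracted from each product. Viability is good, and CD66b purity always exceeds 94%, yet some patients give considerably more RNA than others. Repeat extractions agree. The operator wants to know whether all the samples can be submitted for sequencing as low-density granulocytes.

Stain for CD14 together with CD66b before assigning that label. Test each preparation before and after selection, using a live singlet gate that includes monocytes, and quantify CD66b-high CD14⁻ and CD66b-low CD14⁺ cells separately. The latter are monocytic, typically lack CD15, and can be captured in sepsis without lowering CD66b purity. Their frequency is poorly documented, so check whether their share explains your higher yields. For granulocyte profiles, deplete CD14⁺ cells first and verify the product. Label existing extracts as CD66b-enriched PBMC fractions that may include monocytic RNA.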